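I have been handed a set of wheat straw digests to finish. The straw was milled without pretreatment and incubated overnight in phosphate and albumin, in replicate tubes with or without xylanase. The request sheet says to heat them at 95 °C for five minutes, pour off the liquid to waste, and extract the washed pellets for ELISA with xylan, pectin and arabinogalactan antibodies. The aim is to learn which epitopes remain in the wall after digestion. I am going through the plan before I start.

Raw straw, a heat stop and arabinogalactan antibodies make me check which fraction is being measured. In the liquid from such a digest, heating can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably because protein-linked glycans precipitate. Profiling that liquid would call for chilling, clarifying and freezing it. Here the liquid goes to waste and I am profiling the residue. Brief heating makes little difference to the profile of untreated solids, so I will follow the sheet.

1. I will heat all digests and no-enzyme controls at 95 °C for five minutes, so that digestion ends at the same point in every tube.
2. I will cool and centrifuge the tubes, discard the supernatants, and wash the pellets with water to remove buffer and soluble products.
3. I will freeze-dry and weigh the residues, so that extract yields can be related to the mass of solid.
4. I will run our usual extraction series, moving from oxalate through carbonate to increasingly strong alkali. Each extract stays separate, because it represents a differently bound part of the wall.
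5. I will neutralize the alkaline extracts, then dialyze and lyophilize all the fractions so that the extractants do not interfere with the assays.
6. I will redissolve each fraction, measure total sugar, and dry 50 µL at 6 µg/mL onto each well, giving 300 ng of glucose equivalents.
7. I will block the plates, apply the primary and secondary antibodies with washes after each, develop the color, and subtract the readings of uncoated wells.
8. I will compare digested and control straw extract by extract, judging differences against replicate variation. Equal sugar loading shows composition, so I will report the sugar recovered in each extract alongside it.

The plan needs no changes, and I can switch on the heat block.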